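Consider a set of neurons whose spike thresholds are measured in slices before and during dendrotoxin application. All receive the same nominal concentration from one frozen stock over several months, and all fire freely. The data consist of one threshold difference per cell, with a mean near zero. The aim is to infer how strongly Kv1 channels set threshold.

Verify the toxin on a known responder, or replace stock older than about four weeks, and compare spikes at equal interspike voltage. A simple approximation shows why.

Let E be the threshold reduction under full block, and let f be the fraction blocked. Any accompanying depolarization, ΔV, raises threshold through sodium channel inactivation by roughly kΔV, where k is positive. Then:

Measured change ≈ −fE + kΔV + noise.

A zero mean therefore has three explanations: E is small, f is small, or the terms cancel. Increasing the sample shrinks only the noise.

Because frozen dendrotoxin may weaken within weeks, nominal concentration does not establish f. Show activity by increasing spontaneous inhibitory currents in Purkinje cells with the same batch and perfusion system. This is stronger evidence than the four-week guideline, which is only weakly supported.

Because E may be just 1.5 to 4 mV, modest depolarization can obscure it. Inject steady current until ΔV = 0, average at least 50 peak-aligned spikes per condition, and read threshold at 10 V/s. Only with both alternatives addressed does a narrow confidence interval around zero imply that E is small.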